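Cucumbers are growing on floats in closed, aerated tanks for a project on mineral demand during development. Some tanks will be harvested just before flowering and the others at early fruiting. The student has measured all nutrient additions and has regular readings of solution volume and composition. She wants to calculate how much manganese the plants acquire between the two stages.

Every milligram supplied ends up dissolved, in a plant, or somewhere else. Over any interval, therefore:

Depletion = plant gain + unrecovered manganese

The last term may be negligible or exceed half of depletion. Supplying chelate, holding pH at 5.8 and balancing the other nutrients do not force it to zero. Its share can also change with growth stage, so faster depletion at fruiting need not mean an equal rise in demand. The reasons remain uncertain.

Plant gain must consequently come from the plants themselves. At each harvest, dry, weigh and analyze young leaves, mature leaves, stems, roots and any fruit. Since concentration is manganese per unit dry mass:

Content = Σ (tissue dry mass × measured concentration)

Gain per plant = mean content at fruiting − mean content before flowering

Multiply that gain by plants per tank and subtract it from the interval's depletion to find the unrecovered amount. Roots are already counted, so it cannot be assigned to them.

Without tissue results, the first equation supplies only a ceiling on gain, and no fixed deduction is defensible.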